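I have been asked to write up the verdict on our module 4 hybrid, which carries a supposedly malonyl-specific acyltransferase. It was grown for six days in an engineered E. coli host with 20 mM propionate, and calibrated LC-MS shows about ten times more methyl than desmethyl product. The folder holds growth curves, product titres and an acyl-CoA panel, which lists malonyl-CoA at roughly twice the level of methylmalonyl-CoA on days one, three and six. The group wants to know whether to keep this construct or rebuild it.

Before I blame the construct, I need to know whether it had a fair choice of substrates. Propionate-fed E. coli often has plenty of methylmalonyl-CoA and very little malonyl-CoA, especially in stationary phase. A sound malonyl domain can then make mostly methyl product. If that were our position, I would add matB and matC, feed malonate and withhold judgement until then.

The panel settles this, though. Malonyl-CoA was the more abundant extender from the first day to the last, so a shortage cannot explain the methyl product. I have no reason to build another host, and I can interpret the titres in the ordinary way.

Taking desmethyl/methyl as roughly selectivity times the malonyl-to-methylmalonyl pool ratio, I divide 0.1 by 2 and get about 0.05. The module really does favour methylmalonyl-CoA.

I will report both titres with the host, feed and pool measurements, and recommend rebuilding. These numbers cannot distinguish a wrong annotation from poor folding or ketosynthase gatekeeping, so I will suggest reviewing both the donor domain and the junctions.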